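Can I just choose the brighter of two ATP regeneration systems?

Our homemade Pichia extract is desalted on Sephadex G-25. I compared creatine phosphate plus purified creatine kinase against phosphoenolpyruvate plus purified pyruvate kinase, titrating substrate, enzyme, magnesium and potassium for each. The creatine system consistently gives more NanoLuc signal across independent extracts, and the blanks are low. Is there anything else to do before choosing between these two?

Best answer: Go ahead with creatine phosphate. Desalting can skew a comparison when one candidate, such as fructose-1,6-bisphosphate, depends on the extract's own glycolytic pathway, which probably loses necessary small molecules on the column. That calls for retesting in unfiltered lysate before rejecting the candidate.

You, however, supplied purified pyruvate kinase with your phosphoenolpyruvate. Each of your systems therefore regenerates ATP in one step using an added enzyme, and neither needs the extract to run glycolysis. You tuned both and replicated the difference, so choosing by yield is sound.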